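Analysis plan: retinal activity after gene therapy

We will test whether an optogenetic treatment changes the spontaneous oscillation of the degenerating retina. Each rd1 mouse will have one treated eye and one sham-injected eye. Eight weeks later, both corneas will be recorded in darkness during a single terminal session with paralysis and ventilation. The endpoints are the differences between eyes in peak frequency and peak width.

All endpoints will be measured under intraperitoneal ketamine/xylazine (87.5/10 mg/kg), with top-ups scheduled beforehand in unparalysed mice and heart rate monitored continuously. We reject urethane despite its longer action, because it slows the rd1 rhythm to around 7-8 Hz and removes about 4 Hz of width, potentially masking treatment effects on both endpoints. Ketamine/xylazine preserves the 10-15 Hz frequency of isolated retina, with a width near 5 Hz, even in paralysed, ventilated animals. As supporting data are few, we will first verify these values in untreated mice.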